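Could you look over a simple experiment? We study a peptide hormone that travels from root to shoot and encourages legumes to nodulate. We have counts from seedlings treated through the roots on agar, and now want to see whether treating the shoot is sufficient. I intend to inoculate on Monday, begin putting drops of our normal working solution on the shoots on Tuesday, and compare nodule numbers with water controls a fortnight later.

Replace the single working solution with a dilution series, because a dose that helps through roots can inhibit through shoots. The endodermis probably keeps most root-applied peptide from reaching shoot receptors. For scale, SymCEP7 works best near 1 µM on Medicago roots. On petioles it promotes at 10 pM to 10 nM, does nothing detectable at 100 nM, and suppresses and delays nodules at 1 µM. Your peptide and species need their own curve.

Run water and tenfold steps from 1 pM to 1 µM, with roughly 24 seedlings each. Maintain a 10 µl drop on the cotyledon petioles by topping up daily for five days, keeping it off the agar.

Begin on Monday, at inoculation, as Tuesday may be too late for the briefly susceptible root zone. Evidence on timing is thin, so add a Tuesday group if you want to check. Root comparisons should start by Saturday.

Count early and at 14 days, test each concentration against water in both directions, and repeat independently. If nothing promotes, go lower before blaming delivery.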